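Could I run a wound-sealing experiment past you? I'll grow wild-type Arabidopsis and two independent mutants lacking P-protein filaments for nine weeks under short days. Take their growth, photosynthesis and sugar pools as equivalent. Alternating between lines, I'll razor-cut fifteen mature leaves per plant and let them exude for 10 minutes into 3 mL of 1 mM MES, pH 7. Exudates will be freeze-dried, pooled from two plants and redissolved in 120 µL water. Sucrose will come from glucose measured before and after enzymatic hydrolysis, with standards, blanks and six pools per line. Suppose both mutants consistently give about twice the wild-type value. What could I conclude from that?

You could conclude that the mutants lose about twice as much sucrose from cut leaves in those ten minutes, which is good evidence that P-protein filaments help limit phloem leakage after wounding.

My first thought is whether the sucrose could come from ordinary cells damaged by the razor. Some will, but with the same cuts and equivalent growth and sugar pools, that contribution should be similar in every line. A shared background would shrink the ratio, so it wouldn't create your twofold difference. Equivalent photosynthesis and sugar pools also argue against the mutants simply having more to export, and measuring glucose before hydrolysis takes care of free glucose.

The collection conditions suit the question, too. You've left out EDTA, which would interfere with calcium-dependent sealing, and ten minutes captures the early response, when a protein plug should matter most. Two independent mutants make an unrelated mutation an unlikely explanation, and six pools per line give you proper replication. So yes, I'd read it as impaired early sealing without the filaments.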